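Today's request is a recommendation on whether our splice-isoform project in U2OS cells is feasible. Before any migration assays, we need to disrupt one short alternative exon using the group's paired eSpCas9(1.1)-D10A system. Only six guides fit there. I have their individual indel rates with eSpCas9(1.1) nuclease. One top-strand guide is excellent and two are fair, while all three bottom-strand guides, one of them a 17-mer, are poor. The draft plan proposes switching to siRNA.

A quick sign-off would declare this exon uneditable without anyone having tried our editor on it. Those indel rates describe single guides making double-strand breaks. With D10A, a poor bottom-strand guide might work well opposite the excellent one, and that includes the 17-mer. Neither its length nor its nuclease result justifies excluding it.

I need a pair screen before I can recommend anything. We should build all PAM-out, opposite-strand combinations up to roughly 100 bp apart and run three independent transfections with our nickase. Each guide alone and a non-targeting guide will serve as controls, with DNA amounts matched. I will take isoform-negative fractions near day 10, subtract background, and divide by the day 3 transfected fraction. The leading pairs then get repeated and sequenced across both nick sites.

I cannot promise rescue, since the evidence for it covers few targets. If everything is weak, I will try ordinary D10A or Sniper-D10A, which handles short spacers better but is less specific. My recommendation is to postpone the siRNA decision until we have those results.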